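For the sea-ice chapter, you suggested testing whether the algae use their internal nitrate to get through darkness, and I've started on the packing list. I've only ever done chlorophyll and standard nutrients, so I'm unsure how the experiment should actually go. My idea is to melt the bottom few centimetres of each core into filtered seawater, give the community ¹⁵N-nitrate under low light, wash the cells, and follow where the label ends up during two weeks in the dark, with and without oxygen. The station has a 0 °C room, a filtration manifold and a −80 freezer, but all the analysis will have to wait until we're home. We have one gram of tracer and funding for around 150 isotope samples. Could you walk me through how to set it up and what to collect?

Melt the bottom 3 cm in three volumes of filtered seawater, cold and dim. Add about 10 µM ¹⁵N-nitrate for 24 to 48 hours (milligrams suffice), then wash gently at matching salinity.

Fill gas-tight bottles, half helium-purged. Sacrifice triplicates at time zero, then per treatment on days 2, 7 and 14. Analysing cellular nitrate, particulate nitrogen, ammonium, dissolved nitrate plus nitrite, and N₂ uses 105 samples, leaving 45 for unlabelled, killed and blank controls.

Above all, measure cellular nitrate's amount and enrichment at time zero, because existing stores dilute the tracer. Divide each product's gain in excess ¹⁵N by that labelled fraction, or unlabelled product will look like missing nitrogen. Check that the fraction holds steady in later samples.

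Freeze filters and filtrates, including spares, but keep gas vials unfrozen with zinc chloride. Track chlorophyll, cell counts and regrowth in light to test survival, and rehearse everything before leaving.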